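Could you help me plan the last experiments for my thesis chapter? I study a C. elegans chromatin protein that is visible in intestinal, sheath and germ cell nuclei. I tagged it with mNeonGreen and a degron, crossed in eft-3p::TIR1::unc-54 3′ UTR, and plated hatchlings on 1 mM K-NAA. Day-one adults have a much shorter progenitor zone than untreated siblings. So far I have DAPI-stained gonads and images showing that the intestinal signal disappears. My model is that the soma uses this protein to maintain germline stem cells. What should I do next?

Your protein is present in germ cell nuclei, yet you have confirmed its fate only in the intestine. With K-NAA from hatching, your driver can deplete a target heavily in the germ line too, most likely because of faint TIR1 expression there. Your short progenitor zone could therefore come entirely from loss within germ cells. The evidence involves just one protein and other groups' findings are mixed, so you need to see what happens to yours.

**Start with the gonad.** Add a germline marker in a second color and repeat your exact treatment. In day-one adults, use that marker to choose the middle plane, and average mNeonGreen across roughly three distal areas.

**Set the scale.** Animals with driver and marker but no tag define background. Tagged animals without TIR1 define the reference. Compute (test − background)/(reference − background). Do this for every driver, on and off auxin, since eft-3p and sun-1p can both cause some degradation in untreated siblings.

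**Remove the protein only from germ cells.** If sun-1p::TIR1 shortens the zone, the protein has a germline function. If the zone stays normal despite depletion at least as deep as with eft-3p, losing it there is not enough. Its nuclear location alone settles nothing.

**Remove it from one somatic tissue at a time.** Try lim-7p for sheath and ges-1p for intestine, and confirm that germ cells retain their signal. Bear in mind that either may affect additional somatic cells.

**Confirm by another route.** Compare whole-animal RNAi with RNAi restricted to the germ line.

Your model is supported if somatic depletion shortens the zone with germline protein demonstrably intact, and a verified negative sun-1p result would strengthen it. Your existing strain can serve if it proves to spare germ cells. Until then, the chapter should leave the site of action open.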